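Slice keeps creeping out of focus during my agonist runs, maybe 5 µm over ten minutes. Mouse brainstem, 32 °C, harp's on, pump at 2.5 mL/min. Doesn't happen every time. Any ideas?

My best bet is a small temperature or bath level change when you switch solutions. To find out, do a mock run switching between two reservoirs of plain ACSF, and track both a cell and a mark on the chamber floor.

- If both drift together, it's the optics or stage, usually thermal. Run the heater and perfusion for 30 to 45 minutes with the objective immersed, prewarm both reservoirs equally, and check that the focus drive isn't slipping.
- If only the slice moves during the mock run, suspect flow or anchoring. Your 2.5 mL/min is reasonable, but match the lines, steady the suction and clear any bubbles under the slice. Check that the harp lies flat with taut threads actually touching the tissue.
- If drift is worst just after mounting and fades regardless of switching, the slice is settling. Give it fifteen to twenty minutes in the chamber first.
- If it only moves with the agonist, the tissue itself is probably responding. Strong excitation causes swelling, and vasoactive agonists constrict vessels and pull on nearby tissue. Try a lower concentration, a shorter application or a local puff, since a heavier harp won't stop either.

Because it's intermittent, check whether the bad runs share an agonist, a reservoir or an early slot in the day. Your saved images can help too, as a uniform focus shift suggests mechanics, whereas local distortion or a change in transparency suggests tissue.

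If a little drift remains, refocus on a landmark between sweeps or, for imaging, collect a small z-stack spanning about 10 µm either side and register afterward. If you're patching and access stays stable, 5 µm over ten minutes is often tolerable.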